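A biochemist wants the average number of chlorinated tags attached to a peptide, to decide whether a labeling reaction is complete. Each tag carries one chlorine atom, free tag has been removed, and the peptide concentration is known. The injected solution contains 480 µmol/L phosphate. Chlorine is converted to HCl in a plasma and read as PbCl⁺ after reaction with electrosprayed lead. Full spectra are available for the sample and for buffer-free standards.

Begin with how the signal forms. For chlorine concentration C and reagent ion abundance R, a clean standard gives the blank-corrected intensity I = kRC.

Phosphate leaves a fraction f of the original reagent ions and converts the rest to ions such as PbH₂PO₄⁺. If these were inert, the relative response S would equal f, justifying ordinary normalization.

However, lead has an affinity for chloride, signaled by an aqueous formation constant above that for nitrate, and PbH₂PO₄⁺ probably continues to ionize HCl. Assigning the converted ions a relative reactivity α gives

I ≈ kRC[f + α(1 − f)], so S ≈ f + α(1 − f).

Rearranging gives 1 − S ≈ (1 − α)(1 − f). With α around 0.7, depletion is roughly triple the true signal loss. Dividing by f could thus make incomplete labeling look complete.

This model is unvalidated, so measure S and f at fixed chlorine and increasing phosphate, fit your own α, and use it only to interpolate. Calculate C = I/(kRS), where kR is the clean calibration slope. Check spike recovery, then divide C by the peptide concentration to obtain tags per peptide.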